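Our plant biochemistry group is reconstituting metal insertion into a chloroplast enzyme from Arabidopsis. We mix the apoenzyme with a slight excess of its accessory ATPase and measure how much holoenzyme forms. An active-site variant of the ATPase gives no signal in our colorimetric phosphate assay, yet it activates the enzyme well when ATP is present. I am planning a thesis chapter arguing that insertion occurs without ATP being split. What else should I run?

Pairing rescue with a blank phosphate assay is the customary argument, but it overlooks variants that cleave ATP once and keep the products. With your ATPase in excess, once could be enough.

Run a single-turnover reaction on the variant-apoenzyme complex using alpha-labelled ATP, and denature it before quantifying ADP. Then measure holoenzyme formation with each ATPase after an hour in buffer, 1 mM ATP or 1 mM AMP-PNP. Activation by AMP-PNP would support your argument, although failure would not refute it. Your present data suggest only that continued cycling is unnecessary.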